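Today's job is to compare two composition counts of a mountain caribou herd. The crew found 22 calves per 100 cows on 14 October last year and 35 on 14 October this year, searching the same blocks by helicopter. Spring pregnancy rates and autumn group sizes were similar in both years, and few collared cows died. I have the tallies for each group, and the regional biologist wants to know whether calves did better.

Timing would worry me if one flight had been later in autumn, because observed ratios can rise despite calf deaths, possibly as mothers rejoin conspicuous groups. Both flights were on 14 October, however, so there is no date difference to adjust. Aggregation can still vary between years, but the group sizes give no hint of that. I will compare the ratios directly, resampling groups within each year to put a confidence interval around the 13-calf difference. If it excludes zero, I will report evidence of better survival to mid-October.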